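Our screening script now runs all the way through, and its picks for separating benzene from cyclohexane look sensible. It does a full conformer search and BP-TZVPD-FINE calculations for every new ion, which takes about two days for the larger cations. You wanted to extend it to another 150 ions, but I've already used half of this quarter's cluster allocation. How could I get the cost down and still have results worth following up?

Screen all 150 ions at the cheaper BP-TZVP level with very few conformers, and save the full treatment for the finalists. The conformer search is probably your main cost, and a rough ranking rarely needs all of it.

1. Reuse what exists. Check your COSMO database, and make sure the script calculates each ion only once, since pairing ions in COSMOtherm costs almost nothing.
2. Generate conformers with RDKit or GFN2-xTB with implicit solvent, and send only one to three distinct ones to DFT. Include an extended chain, since gas-phase searches can favor folded ones.
3. Use the BP-TZVP parametrization with BP-TZVP files throughout, including benzene and cyclohexane, because the levels can't be mixed.
4. Test this first on 10 to 15 ions you've already finished, including good and poor performers. If it recovers your best picks, use the timings to budget the rest.
5. Rank on both selectivity and benzene capacity, then rerun the best 10 to 15 ions at FINE level, discarding any likely to give solid or unstable salts.

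If the cheap ranking disagrees, keep the small conformer sets and add FINE single points. Ions with hydroxyl or ether groups are the likeliest to need extra conformers. If the budget is still tight, calculate only two or three chain lengths per cation family and fill in around the winners.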